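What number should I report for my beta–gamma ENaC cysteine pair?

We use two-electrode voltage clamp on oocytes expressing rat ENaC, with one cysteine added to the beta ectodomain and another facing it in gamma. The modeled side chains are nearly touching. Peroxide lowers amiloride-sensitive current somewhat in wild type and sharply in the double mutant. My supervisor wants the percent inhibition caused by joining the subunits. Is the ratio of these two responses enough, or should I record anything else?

You need both single mutants and, ideally, a copper measurement. Peroxide can knock down current by reacting with one engineered thiol that never finds a partner, and DTT may be unable to repair it. Your ratio would lump that in with the link. Brief exposure to dilute copper can connect the same residues without hurting the controls.

Here is what I would run on all four constructs.

First, look for preformed bonds with 10 mM DTT for two to five minutes. If only the double responds, reduce and wash before trying oxidants.

Second, take new oocytes and perfuse 1 µM copper sulfate for about 40 seconds. Do wild type before the others. Sensitivity differs among species, human ENaC is reportedly inhibited at such doses, and these conditions derive from a single pair in the mouse channel.

Third, rinse and add 10 mM DTT for one minute. Linking should affect only the double, hold through the rinse and disappear with DTT.

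Fourth, give separate oocytes three minutes of 0.045% peroxide, one minute of wash and two of DTT. Keep the DTT step for the singles, because an unrecoverable loss beyond wild type's is the sign of side oxidation.

Finally, use whichever reagent moved the controls less. That can be peroxide if neither single differs much from wild type.

For the arithmetic, R is amiloride-sensitive current after treatment over current before. Independent effects without a link predict R_expected = R_beta × R_gamma / R_wildtype, using your two singles. Report 100 × (1 − R_double / R_expected). A big correction deserves confirmation with the other reagent, since side oxidation and linking compete for the thiol and make the formula inexact.

Call the result percent inhibition of whole-cell current, as the linked fractions are unknown. Also avoid claiming that copper made a disulfide. It could be bridging the thiols, and DTT binds copper as well as reducing disulfides.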